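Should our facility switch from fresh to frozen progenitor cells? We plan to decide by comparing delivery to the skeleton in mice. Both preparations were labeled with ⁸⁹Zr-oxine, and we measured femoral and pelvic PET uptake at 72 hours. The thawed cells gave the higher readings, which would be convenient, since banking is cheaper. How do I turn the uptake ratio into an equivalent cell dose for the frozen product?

Hold off on that conversion. If more thawed cells die, they release more ⁸⁹Zr, which seeks bone on its own. The worse product could then score higher, and you would underdose it. Subtracting a shared killed-cell control will not fix this, because each preparation leaks at its own rate.

Rerun both arms with intramuscular deferoxamine at 50 mg/kg. Give it 30 minutes ahead of the cells and three times a day through the 72-hour scan, since late treatment recovers little deposited metal. This sends most loose zirconium out of the body, apparently leaving live cells labeled. Deferiprone is preferable only if you change to ⁶⁸Ga.

Retain unchelated animals for each product, measure leftover background with free isotope with and without drug, and confirm that both products hold their label equally well in chelator and buffer.

Then estimate frozen dose = fresh dose × fresh uptake ÷ frozen uptake, using marrow counted separately from bone in chelated mice. This assumes delivery scales with dose. Validation in marrow is sparse and engulfed debris still counts, so confirm engraftment independently before switching.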